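If you studied nerve regeneration, you would naturally assume that a neuron which grows no axon after you displace a protein needed that protein. But the fragment used to displace the scaffold AKAP9 reduces survival over several days, possibly by building up at the Golgi. Dying neurons grow nothing. Push an intervention far enough, and a failing preparation gives you the very absence you predicted.

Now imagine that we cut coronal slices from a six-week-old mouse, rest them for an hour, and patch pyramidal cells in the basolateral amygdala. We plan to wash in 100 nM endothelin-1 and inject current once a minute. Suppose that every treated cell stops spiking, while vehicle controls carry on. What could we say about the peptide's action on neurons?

Again we are pushing hard and scoring an absence, which collateral damage can supply. For the fragment, read the peptide, and for missing axons, missing spikes. What you couldn't guess is that vessels in these slices constrict at 1 nM and above. Recordings become unstable, probably as the tissue is tugged, and action potentials disappear. Whether neurons die here is unmeasured, but either way we risk overstating inhibition.

So complete silencing does not demonstrate signaling through neuronal receptors. With the fragment you limit the time, whereas here you limit the concentration. Come down five hundredfold, to 200 pM, and watch a large vessel near your pipette. If it narrows, go lower. Below that threshold you can record for more than half an hour, and you should see a cell that fires less but still spikes when given enough current.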